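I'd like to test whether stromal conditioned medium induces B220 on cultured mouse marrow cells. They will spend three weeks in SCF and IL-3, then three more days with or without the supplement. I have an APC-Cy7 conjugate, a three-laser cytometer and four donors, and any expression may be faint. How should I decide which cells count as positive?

You will be inferring a specific interaction from a small response to an added reagent, so the choice of comparison matters. If the control merely omits that reagent, effects that its relatives would also produce get counted as specific. A transporter in negatively charged vesicles at low salt can look calcium-regulated this way, although magnesium serves equally well, probably by stabilising the membrane.

Your equivalent of the calcium-free tube would be a fluorescence-minus-one (FMO) control. Your cultures will be largely mast cells, which bind antibodies nonspecifically and form a broad, dim population above an FMO boundary. You would see B220 where there is none, and any change in mast cell numbers could resemble induction.

For both treatments, make a tube with the full panel, including FcεRIα, but replace anti-B220 with an APC-Cy7 control of the same isotype and concentration. Incubate with heparin and Fc block before staining, treating samples and controls identically. Choose the lowest heparin dose that brings isotype staining close to the FMO without dimming B cells in fresh marrow. Then set the boundary above the isotype tube's dim population, perhaps at its 99.5th percentile, and count only cells beyond it.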